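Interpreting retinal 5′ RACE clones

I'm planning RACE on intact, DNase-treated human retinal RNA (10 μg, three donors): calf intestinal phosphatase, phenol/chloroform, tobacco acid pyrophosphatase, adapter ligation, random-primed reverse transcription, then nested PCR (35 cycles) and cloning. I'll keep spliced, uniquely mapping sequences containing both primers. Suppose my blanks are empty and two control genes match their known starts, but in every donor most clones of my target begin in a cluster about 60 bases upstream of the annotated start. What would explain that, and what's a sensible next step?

The direction of the shift is informative. Degradation and incomplete reverse transcription shorten products, so neither adds 60 bases of upstream sequence. Your phosphatase step also prevents broken RNA from ligating, while the pyrophosphatase makes capped ends available. Splicing rules out genomic DNA as the source.

The remaining concern is whether ligation, nested PCR or cloning could manufacture the cluster. A chance PCR jackpot or chimera would hardly recur at the same position in three donors, and your empty blanks and correct control starts argue against a general failure. Even adapter-primer mispriming would require RNA extending upstream of the annotation. Ligation and amplification can favour particular ends, so clone proportions are only a rough guide to abundance, but that bias doesn't create the longer transcript.

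The likeliest explanation is a real, capped retinal start region about 60 bases upstream, quite possibly the predominant one. Promoters often initiate across a cluster, and annotations may come from truncated cDNAs or other tissues. I'd confirm the position independently with retinal CAGE data, primer extension or RNase protection, and include a reaction without pyrophosphatase if you repeat the RACE. Then inspect the added sequence for upstream AUGs and base any promoter constructs on the new start.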